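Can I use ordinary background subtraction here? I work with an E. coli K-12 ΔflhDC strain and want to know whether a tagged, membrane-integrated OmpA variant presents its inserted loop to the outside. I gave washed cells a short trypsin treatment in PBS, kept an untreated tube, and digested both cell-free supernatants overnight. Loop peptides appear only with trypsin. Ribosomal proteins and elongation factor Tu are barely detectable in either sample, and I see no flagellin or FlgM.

The usual approach is to subtract the untreated list and call the remainder exposed, and its flaw is that secreted proteins do not always cancel. With live, flagellated cells, soluble FlgM can show up only in the trypsin tube, even when the control is digested overnight. The protease can change release or recovery, so a protein with no surface anchor passes the filter.

That does not apply to your question. Deleting flhDC switches off the flagellar system, including its export apparatus, so there is no flagellar secretion for trypsin to affect. The lack of flagellin and FlgM is expected. Your target is also fixed in the membrane, so go ahead with the ordinary comparison.

1. Keep the treatment brief in your repeats. For washed, mid-log cells, 2 µg/mL trypsin for 15 minutes at 37°C is a good starting point, with a buffer tube handled in parallel.
2. Remove the cells, add fresh trypsin to each supernatant and digest for about 20 hours. This lets any intact protein shed into the control be detected too.
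3. Sort the identifications into anchored, secreted and cytoplasmic proteins. Your variant falls in the first group, which is where the comparison is informative about exposure.
4. Check ribosomal proteins and elongation factor Tu in every preparation. Yours are low in both tubes, which argues against broken cells as the source.
5. Subtract the background and map the remaining peptides onto your construct. Reproducible, treatment-specific peptides from the insert support its being accessible from outside.

You do not need spike-ins or an inactivated-enzyme arm to investigate an export effect in this experiment. Just avoid concluding that other loops are buried because they gave no peptides, since accessible regions can resist cleavage. Report that the inserted loop is accessible to trypsin on intact cells under your conditions.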